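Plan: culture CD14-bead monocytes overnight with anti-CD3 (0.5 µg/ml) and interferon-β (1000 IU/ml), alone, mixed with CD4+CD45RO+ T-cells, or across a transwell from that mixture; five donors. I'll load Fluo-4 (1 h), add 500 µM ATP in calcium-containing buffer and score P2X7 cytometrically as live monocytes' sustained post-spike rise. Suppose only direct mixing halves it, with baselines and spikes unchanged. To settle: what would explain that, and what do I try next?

ATP at 500 µM also activates monocyte P2Y receptors and P2X4, so Fluo-4 is not reporting P2X7 alone. Those responses are mostly early and fade, however, whereas P2X7 keeps admitting calcium while ATP remains. For weaker P2Y signalling and its store-operated tail to halve the plateau, I would expect a smaller spike too. Spikes and baselines are unchanged, which also argues against poorer dye loading or generally unresponsive cells. Reduced P2X7 activity is the sensible reading.

The transwell monocytes share the interferon, antibody and soluble products of the mixture, yet respond normally. The best explanation is therefore that activated memory T-cells, under these conditions, suppress monocyte P2X7 through contact or a very short-range signal. They could reduce the amount of surface receptor or make existing channels less responsive.

Next, I will repeat the three conditions, paired by donor, staining surface P2X7 on CD14-gated singlets and measuring P2RX7 mRNA in sorted monocytes. A fall in both would suggest reduced expression, surface loss alone would suggest internalisation or shedding, and no change would point to channel regulation. ATP-driven YO-PRO-1 uptake, with a P2X7 antagonist defining the floor, will show whether pore function falls too.

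To find the signal, I will add blocking antibodies during coculture, starting with CD40L and LFA-1 against isotype controls, and look for restoration of the plateau while T-cell activation is preserved.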